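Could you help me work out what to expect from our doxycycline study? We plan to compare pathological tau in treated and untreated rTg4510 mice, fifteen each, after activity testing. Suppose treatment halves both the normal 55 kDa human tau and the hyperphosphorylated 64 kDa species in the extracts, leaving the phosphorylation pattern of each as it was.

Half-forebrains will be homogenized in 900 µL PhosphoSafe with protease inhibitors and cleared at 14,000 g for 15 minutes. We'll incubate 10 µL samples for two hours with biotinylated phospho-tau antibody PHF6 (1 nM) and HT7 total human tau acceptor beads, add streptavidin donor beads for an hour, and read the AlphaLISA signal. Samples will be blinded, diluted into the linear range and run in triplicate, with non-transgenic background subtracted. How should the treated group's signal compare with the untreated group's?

An AlphaLISA signal arises when a donor and an acceptor bead are brought close together, which here requires tau carrying both the HT7 human epitope and the PHF6 phospho-epitope at threonine 231. Within the linear range, the background-subtracted signal is proportional to the amount of that tau in the well. HT7 does not recognize mouse tau, and your non-transgenic samples account for the background from the extract and beads.

The assay does not separate proteins by size, so it is reasonable to ask whether 55 kDa tau contributes. It may well do so, because normal tau carries some phosphate at this site. For that to distort your comparison, however, the two species would have to respond differently to doxycycline. If the 55 kDa form fell while the 64 kDa form persisted, for example, the signal could overstate the loss of pathological tau.

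In the case you describe, both fall by half and neither changes its phosphorylation pattern, so each gives the same signal per molecule as before. Suppose that an untreated extract gives 80 units from the 64 kDa species and 20 from the 55 kDa species. The treated extract would give 40 plus 10, or half the total. Any other split produces the same ratio, so the fall in signal faithfully matches the fall in the pathological species.

Both groups go through the same extraction and clearing, and diluting into the linear range keeps bead saturation from compressing the difference. Individual mice will vary more than your triplicate wells, but fifteen animals per group should ordinarily resolve a twofold change, with each mouse's triplicate mean counted as one observation.

The treated group's mean signal, after background subtraction and correction for dilution, should be about 50% of the untreated group's.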